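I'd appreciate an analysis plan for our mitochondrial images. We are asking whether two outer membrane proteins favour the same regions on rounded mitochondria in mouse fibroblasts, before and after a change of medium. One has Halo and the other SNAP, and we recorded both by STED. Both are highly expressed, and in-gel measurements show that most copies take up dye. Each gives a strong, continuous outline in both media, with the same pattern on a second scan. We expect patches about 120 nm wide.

Go ahead with the dual STED data. Trouble arises when one partner is so scarce or poorly labelled that its outline breaks into randomly detected dots. Correlation then shrinks towards zero, and recording that partner as confocal GFP against a Halo-labelled STED marker becomes the better design.

Your proteins are both abundant and well labelled in both media. The second scan addresses photon noise, while the dye uptake measurements address incomplete labelling, which rescanning cannot reveal. Confocal imaging, at roughly 250 nm resolution, would also blur the patches you want to see.

1. Check channel registration and bleed-through.
2. Trace each mitochondrial outline and sample both intensities at the same positions.
3. Calculate Pearson's r for each mitochondrion, and compare it with values obtained by circularly shifting one profile.
4. Examine contacts between mitochondria separately, because unresolved neighbouring membranes can brighten both channels together.
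5. Compare the distributions between media for organelles of similar size, reporting the intensities too.

You can interpret the result at the STED resolution you achieved, and you need no new cell line.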